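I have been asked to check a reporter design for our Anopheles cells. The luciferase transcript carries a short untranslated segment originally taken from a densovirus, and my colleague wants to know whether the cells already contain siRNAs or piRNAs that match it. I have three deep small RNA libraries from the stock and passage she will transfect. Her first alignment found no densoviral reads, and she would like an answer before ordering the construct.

The usual approach is to align the reads and take an empty result at face value. Its flaw appears when the conclusion is "these cells have no virus," since a persistently infected stock can make essentially no densoviral small RNAs. That claim would need PCR or RT-PCR on the stock itself.

My colleague, though, is asking whether matching small RNAs are present. Those are the very molecules that were sequenced, and they came from the cells she will use. A guide RNA that is never made cannot target her reporter. I can go ahead with the ordinary alignment.

I will start by trimming adapters and retaining reads of 18–32 nt. Then I will check for microRNAs and transposon piRNAs in each library, to make sure that size selection preserved both the shorter and the longer classes.

Next I will align to the exact reporter transcript, since her segment may differ from the reference virus. I will do this before subtracting host reads, so that I keep any matching guides encoded in the mosquito genome. I will look for perfect matches first and then allow a few mismatches, inspecting any low-complexity hits.

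I will split the matches into 18–23 nt and 24–32 nt groups, express them per million genome-mapped reads, and plot them by strand and position. Antisense reads matter most because they could pair with the transcript. A cluster that recurs across the libraries would be a reason to change that part of the design.

If all three remain empty, I will write, "No small RNAs matching the segment were detected in this stock at this passage," give the library depths, and tell her to order the construct. That answers her question without any additional bench work.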